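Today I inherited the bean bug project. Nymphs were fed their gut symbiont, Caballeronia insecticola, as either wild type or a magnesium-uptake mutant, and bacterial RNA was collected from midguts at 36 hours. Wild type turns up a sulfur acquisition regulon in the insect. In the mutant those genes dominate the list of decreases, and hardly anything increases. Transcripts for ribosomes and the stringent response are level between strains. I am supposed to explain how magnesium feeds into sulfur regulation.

I need to trigger an unrelated reporter inside the insects, just after entry and at 36 hours, before chasing any mechanism. A mutant that has gone quiescent would lack whatever wild type induces, which here happens to be sulfur genes. Level ribosomal and stringent-response reads cannot reassure me, because proportions say little about current synthesis.

I'll try anhydrotetracycline-inducible GFP, checking both strains in culture first. Each time point gets its own nymphs, with vehicle groups to set the threshold. Using a separate label for all bacteria, I'll divide green cells by total cells per replicate and compare with wild type of the same age. I also need colony counts, or I could mistake death for inactivity.

An early signal proves delivery. Its later loss in living mutants means quiescence, whereas persistence makes regulation or location worth pursuing. Dark wild type means I have learned nothing.

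Then I'll see whether deleting any known repressor lifts expression in insects as well as in culture, and try magnesium and complementation separately. Rescue would only implicate shortage. Since the evidence for quiescence comes from one species in macrophages, my write-up stays at "reduced sulfur regulon expression" until I have tested it.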